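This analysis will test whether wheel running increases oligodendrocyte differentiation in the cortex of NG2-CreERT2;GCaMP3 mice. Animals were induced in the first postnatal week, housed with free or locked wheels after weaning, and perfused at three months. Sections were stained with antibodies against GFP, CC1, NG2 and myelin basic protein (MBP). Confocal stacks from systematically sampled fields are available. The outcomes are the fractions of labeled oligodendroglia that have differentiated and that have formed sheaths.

Labeled cells will be counted by the standard procedure. Myelinating cells tend to be missed in this line when live cells are selected by native GCaMP3 fluorescence, which declines during maturation. Here, detection uses anti-GFP in fixed tissue and does not depend on native brightness, so no adjustment for that bias is planned.

An observer blind to housing will identify GFP+ somata in each field, excluding vascular pericytes by their shape and position. NG2+/CC1− cells will be counted as precursors, and CC1+/NG2− cells as differentiated oligodendrocytes. Differentiated cells will also be scored as myelinating when their processes can be followed into MBP+ sheaths through individual optical planes. Routine quality control will confirm even staining through the counting depth.

For each mouse, the differentiated and myelinating counts will each be divided by the total number of GFP+ oligodendroglia. Housing groups will be compared using Welch's t-test on these fractions, averaged by cage where mice shared one. Differences will be reported with 95% confidence intervals and interpreted as changes in the composition of the labeled lineage.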